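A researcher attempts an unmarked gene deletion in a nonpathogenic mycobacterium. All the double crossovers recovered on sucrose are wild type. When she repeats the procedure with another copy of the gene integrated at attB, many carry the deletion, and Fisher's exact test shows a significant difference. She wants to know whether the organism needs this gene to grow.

**What has she established?** She has shown only that recovery differs. A viable mutant can fail to arise, compete or survive sucrose.

**What should she do next?** She should transform the deleted strain with equal amounts of empty or gene-carrying attB vector, selecting only their new marker. She then checks for loss of the resident marker and verifies nulls by PCR and Southern blot.

**How should she read the outcome?** Comparable swaps per microgram show dispensability and supply the null. Swaps with only the gene-carrying vector support essentiality under those conditions. Failure of both is uninformative.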